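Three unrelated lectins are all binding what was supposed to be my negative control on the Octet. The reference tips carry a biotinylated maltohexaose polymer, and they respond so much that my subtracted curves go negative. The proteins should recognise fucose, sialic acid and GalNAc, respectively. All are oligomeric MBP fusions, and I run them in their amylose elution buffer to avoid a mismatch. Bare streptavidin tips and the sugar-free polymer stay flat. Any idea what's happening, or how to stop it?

The MBP tags are almost certainly binding your reference. Maltohexaose is a good MBP ligand, and the tag is what these three lectins share. The flat streptavidin and sugar-free polymer tips show that the binding needs the sugar, and subtracting that large response is what drives your curves negative.

Your elution buffer presumably contains about 10 mM maltose, which you might expect to prevent this. However, MBP binds longer maltodextrins more tightly than maltose. An oligomeric fusion also carries several MBPs, and the polymer presents many closely spaced ligands. Whenever one MBP lets go, the others hold the protein in place while it rebinds, so even a large excess of maltose can fail.

The simplest fix is to use the sugar-free polymer as your reference, loaded to a similar level, since you already know it stays flat. Also subtract a ligand-loaded tip dipped in buffer alone to correct for drift. If you recorded sugar-free tips alongside the samples at the same concentrations, you may be able to reprocess your existing data. For a glycan negative control, choose the same backbone carrying a sugar that none of the three should recognise, such as cellobiose, and avoid anything related to starch.

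To confirm the cause, or if you must keep this reference, try 10 mM maltotriose, which binds MBP about six times more tightly than maltose. Run one fusion against maltohexaose with no sugar, with 10 mM maltose and with 10 mM maltotriose, dialysing it thoroughly first. Match the baseline and dissociation wells to each sample. The response should fall furthest in maltotriose, while binding to the proper ligand should change little. It may not disappear on these tips, so check that the reference is flat with each fusion before subtracting it. Free MBP is a less useful control, because it is monomeric and may stay flat in maltose even when the tag is responsible.

If you need to test starch-type glucans, cleave off MBP and remove it and any uncut fusion by gel filtration or ion exchange, or change tags. Whichever route you take, report affinities as apparent values, because the same avidity also strengthens binding to the real ligands.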